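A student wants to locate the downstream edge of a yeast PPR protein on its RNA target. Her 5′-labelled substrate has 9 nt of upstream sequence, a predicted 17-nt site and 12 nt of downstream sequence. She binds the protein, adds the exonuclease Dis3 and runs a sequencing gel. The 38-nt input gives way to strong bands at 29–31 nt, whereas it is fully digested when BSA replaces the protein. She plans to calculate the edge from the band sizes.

A 3′→5′ exonuclease shortens RNA toward its 5′ label. If it stops at a bound protein, the product contains the upstream flank, the site and a few nucleotides that the enzyme cannot reach.

That reasoning fails when the enzyme loads on the tail and continues through the site. PNPase can do this, apparently by displacing the protein, which is why a first PNPase test uses 0–1 nt downstream and scores full-length survival. Here the enzyme is Dis3, and the protein-dependent bands show that it stops. The tailed substrate is appropriate, and the ordinary calculation applies.

Dis3 is expected to leave about 3–5 nt beyond the site, so:

Product length = upstream flank + site length + 3–5 nt.

Her prediction is therefore 9 + 17 + 3–5, or 29–31 nt, which matches the gel. She can place the edge near nucleotide 26. Removing the tail would only erase the size change she needs.

The allowance rests on little evidence, and stalling differs between systems. She can check it by confirming that an RNA ending at nucleotide 26 still binds.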